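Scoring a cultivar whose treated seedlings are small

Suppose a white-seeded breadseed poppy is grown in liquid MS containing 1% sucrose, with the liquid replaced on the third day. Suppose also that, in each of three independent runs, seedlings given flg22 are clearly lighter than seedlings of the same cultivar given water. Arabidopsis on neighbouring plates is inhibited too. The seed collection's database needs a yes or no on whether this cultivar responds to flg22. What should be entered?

Enter yes. Refreshed sucrose medium causes trouble when a poppy shows little or no inhibition, or shows it only now and then. Most responsive cultivars look insensitive under those conditions, even beside a working Arabidopsis control. Such results need retesting in sucrose-free medium that is left unreplaced, where responsive poppy ends up roughly a quarter lighter than its controls.

Here, however, the inhibition is clear and appears in every run. The weakness of the protocol is that it misses responses, which gives no reason to reject one that it repeatedly detects. Whether the sugar or the medium change causes those misses is unsettled, but neither explanation would alter this reading.

Complete the record in the ordinary way.

1. Pair the treated seedlings from each run with the water controls of the same cultivar from that run. The Arabidopsis plates confirm that the peptide is active, but their weights do not enter the poppy calculation.

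2. Calculate percent inhibition for each run as 100 × (1 − mean treated weight ÷ mean control weight).

3. Report the three values together with the seedling numbers and the spread of weights, so that a reader can see that the response repeats.

4. Write down the conditions, including the peptide concentration, the sucrose and the day the liquid was replaced. The size of the effect belongs to those conditions.

5. Keep the claim to this cultivar's ability to respond. Saying that it is more sensitive than other poppies would require a comparison in sucrose-free, unrefreshed medium, but the database asks for no ranking.

There is no need to repeat the growth assay in another medium. A reactive oxygen test is also unnecessary, since its role is to check cultivars whose growth shows no response. Record the cultivar as responsive to flg22 and close the entry.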